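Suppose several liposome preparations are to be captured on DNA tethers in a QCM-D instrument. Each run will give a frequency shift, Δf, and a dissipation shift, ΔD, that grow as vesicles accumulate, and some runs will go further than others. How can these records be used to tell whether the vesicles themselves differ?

The tethers are the detail that matters, because tethered liposomes give a dissipation shift that grows less than proportionally with the frequency shift. Writing x = |Δf|, we have

ΔD = a·x^β, with β ≈ 0.85.

Dividing by x gives the acoustic ratio,

R = a·x^(−0.15).

Reducing x tenfold thus multiplies R by 10^0.15, or about 1.4, with no change in the vesicles.

A straight line fitted around x₀ approximates the tangent there, whose intercept at zero is

R(x₀) − x₀R′(x₀) = 1.15a·x₀^(−0.15).

Since x₀ survives, linear extrapolation gives an answer that depends on where you fit.

Now divide the ratios of two samples sharing the exponent:

R₁/R₂ = (a₁/a₂)(x₁/x₂)^(−0.15).

The last factor carries the unequal loading, and it equals one when x₁ = x₂.

Accordingly, hold overtone, frequency normalization, buffer and tether constant, along with size unless you are studying it. Zero both signals just before binding, as these equations allow no offsets. Then select one x, well above noise and reached in every run, and compare R there.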